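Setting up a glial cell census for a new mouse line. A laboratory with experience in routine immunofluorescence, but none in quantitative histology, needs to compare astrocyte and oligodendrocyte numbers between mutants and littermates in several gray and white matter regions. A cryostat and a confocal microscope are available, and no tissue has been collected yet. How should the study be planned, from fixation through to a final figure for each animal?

I would count nuclear markers in systematically sampled confocal stacks, using SOX9 for astrocytes and OLIG2 with CC1 for mature oligodendrocytes. GFAP misses many gray matter astrocytes, while S100B labels some oligodendrocytes and can miss many astrocytes in the lateral corpus callosum. Start with about six mice per genotype, matched for age and sex, and pilot the whole procedure on two spare animals, one of each genotype. Marker coverage can vary even within a tract, so use the pilot to check SOX9 against ALDH1L1 or GFAP in each region.

- Perfuse with PBS and 4% paraformaldehyde, postfix overnight at 4°C, sink in 30% sucrose and freeze. Code the brains so that counting is blind.
- Cut 40 µm coronal sections into six series, stored in cryoprotectant at −20°C. Choose one series at random, aiming for six to ten sections per region, with closer spacing for small structures.
- Stain free-floating with goat anti-SOX9, rabbit anti-OLIG2, mouse CC1 and DAPI, using cross-adsorbed donkey secondaries and both genotypes in every batch. Try citrate retrieval if nuclei are weak, and check that labeling reaches the middle of the section.
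- Outline regions against an atlas, excluding ventricular and neurogenic zones, where SOX9 labels other cells. Collect 40x stacks at 1 µm steps on a randomly placed grid.
- Count in Fiji with an optical disector, such as a 100 by 100 µm frame through 10 µm of depth, staying clear of the cut surfaces. Count each nucleus when it first comes into focus, excluding those touching two designated edges. Aim for 150 to 200 cells per type, region and animal, and measure mounted thickness.

For each animal and region, divide summed counts by summed sampled volume, then multiply by mounted thickness over cut thickness to correct for shrinkage. Multiply this density by regional volume (summed outline areas times section spacing) to estimate total number. Report both, since a smaller tract can have normal density but fewer cells. Density alone suits regions without clear boundaries.

Plot one point per mouse and include litter in the analysis. If the workload is too heavy, automate with Cellpose after validating against manual counts in both genotypes.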